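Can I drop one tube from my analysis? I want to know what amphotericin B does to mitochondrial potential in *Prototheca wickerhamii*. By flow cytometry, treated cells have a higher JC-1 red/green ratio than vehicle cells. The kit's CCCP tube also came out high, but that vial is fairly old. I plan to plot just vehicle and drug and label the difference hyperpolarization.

Keep that tube, because it decides what you can claim. CCCP should depolarize, yet it can raise this ratio in *P. wickerhamii*. The evidence is limited, so repeat with fresh CCCP at several concentrations, staining everything together. Unless it clearly lowers the ratio relative to vehicle, assign no direction. Resembling CCCP does not prove depolarization, as the dye may not be reporting potential. State that both compounds increased the ratio, suggesting at most a possible mitochondrial disturbance. A directional claim needs another probe that responds correctly to an uncoupler.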